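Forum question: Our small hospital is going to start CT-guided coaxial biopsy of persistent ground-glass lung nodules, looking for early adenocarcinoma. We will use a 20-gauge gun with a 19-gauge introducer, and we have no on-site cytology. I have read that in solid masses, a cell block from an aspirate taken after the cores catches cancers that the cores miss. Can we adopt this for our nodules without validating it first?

Best answer: Yes, start now, since it is cheap and needs no additional needle, but treat the benefit in your nodules as something to expect and measure.

For mostly solid lesions, with experienced operators and cytology in the room, cores miss about a tenth of cancers and adding the block cuts that to about a twentieth. The block alone misses nearer three tenths, but its failures fall partly on other patients. The likeliest reason is that aspiration still retrieves tumor cells when the cutting needle yields little or lands slightly wide. With ground-glass targets and no cytologist present, your gain could be a different size.

Here is a practical routine:

1. Take two or three cores, which remain your main specimen.
2. Remove the gun, fit a 10 mL syringe to the introducer, and aspirate before withdrawing. Leave this out if the patient becomes unstable.
3. Put aspirate in 10% formalin for a block even when the cores look convincing. In solid lesions, about a third of the recovered cancers have cores read as benign.
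4. If infection is a possibility, hold back some aspirate, sterile and unfixed, for tuberculosis PCR and mycobacterial/fungal culture, and ask for organism stains on the cores. Settle minimum volumes with both laboratories first.
5. Call the biopsy positive when either specimen is malignant, and continue investigating a suspicious nodule when neither is.

To learn your own yield, have the block and any extra core reported separately from the routine cores. Track negative biopsies to a final diagnosis, which can take years with ground-glass nodules. Then count the confirmed cancers that the routine cores missed and how many each added sample found. A hundred procedures will contain too few misses to show that an extra core is just as good.

Make the block from your first patient onward, and run the audit alongside it.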